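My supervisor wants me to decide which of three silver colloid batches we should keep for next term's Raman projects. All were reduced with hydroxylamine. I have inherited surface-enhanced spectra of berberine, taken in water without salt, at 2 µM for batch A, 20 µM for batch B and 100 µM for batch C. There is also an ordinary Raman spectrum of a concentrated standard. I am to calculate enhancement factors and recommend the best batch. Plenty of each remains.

First I must remeasure all three batches at the same final concentration, 1 µM. That means one volume of 20 µM berberine in nineteen volumes of colloid, read immediately with identical settings.

The inherited spectra would mostly rank the doses. Berberine builds the aggregates that enhance it, and its signal rises from nothing at 0.1 µM to a narrow maximum near 1 µM, then drops severalfold by 10-100 µM. The analytical enhancement factor, (I_SERS/c_SERS)/(I_Raman/c_Raman), also counts unadsorbed molecules. Batch C would be penalised twice, through a weaker signal and a much larger divisor.

I cannot repair this by substituting a calculated monolayer concentration, which is too uncertain and says little about the clusters. Nor does visible aggregation show that the old doses were suitable. I will record extinction spectra and use the strength of the band near 700 nm as a guide. Since the optimum may move between preparations, any weak batch gets a short concentration scan before rejection.

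Then I can calculate the factors from replicate 1242-1308 cm⁻¹ areas, calling differences within 5-10% a tie.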